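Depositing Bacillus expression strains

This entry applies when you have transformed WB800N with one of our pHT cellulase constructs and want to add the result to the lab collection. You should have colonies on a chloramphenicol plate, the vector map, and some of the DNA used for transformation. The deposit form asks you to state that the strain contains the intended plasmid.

Use KO7 instead where possible. WB800N carries pBR322-derived bla, ColE1, partial tetA, and neo-disrupted cat in its chromosome. Our vectors can recombine there, yielding resistant colonies without free plasmid.

1. Restreak several colonies and include untransformed WB800N throughout, because it also gives backbone PCR bands.
2. Amplify a vector-insert junction to eliminate marker-only clones. Cassette integrants will still pass.
3. Patch on neomycin, since sensitivity suggests replacement of the disrupted cat. Growth does not exclude integration.
4. Weaken the cell wall with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
5. Run uncut and digested DNA alongside the source plasmid. Require free plasmid and the complete fragment pattern, with neither in the host. This step decides acceptance because it detects the plasmid directly.
6. If DNA is scarce, transform E. coli and digest several rescued plasmids. Record this as weaker support, since excised circles also transform.
7. Deposit only passing clones. Retest after expression or when yield drops, because plasmids can be lost.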